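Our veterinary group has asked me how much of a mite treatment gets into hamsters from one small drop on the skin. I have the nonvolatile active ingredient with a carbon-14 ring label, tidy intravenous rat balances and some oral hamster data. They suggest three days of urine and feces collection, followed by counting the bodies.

A quick total would understate absorption by whatever the hamsters exhale as CO₂. The ring label and rat results cannot exclude that loss, and oral hamster data cannot cap it. Evidence on its size is sparse, so I will measure it at this dose for all three days.

I will use sealed flow-through chambers, leading the air through two isopropanol and then two 1 N sodium hydroxide traps on ice. Exhaled label gets added to excreta, cage rinse and body, excluding dose-site skin. Without traps, any recovery shortfall would leave me only a lower bound.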